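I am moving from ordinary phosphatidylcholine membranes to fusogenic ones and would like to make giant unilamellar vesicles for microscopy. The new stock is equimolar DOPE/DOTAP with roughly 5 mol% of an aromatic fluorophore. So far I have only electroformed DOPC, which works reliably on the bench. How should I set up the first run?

A lipid film can be fluid without consisting of separable bilayers. At your loading, the fluorophore promotes nonlamellar connections from about room temperature upward, which probably explains why bench swelling gives essentially no usable vesicles. Plasma treatment and a stronger field will not rescue it alone.

Hold the chamber at 3 ± 1 °C, where the complete mixture should be lamellar, and swell for three hours in 150 mM sucrose on plasma-cleaned ITO. Step the amplitude above your DOPC setting over successive cold runs. Count only vesicles that sink in matched glucose.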